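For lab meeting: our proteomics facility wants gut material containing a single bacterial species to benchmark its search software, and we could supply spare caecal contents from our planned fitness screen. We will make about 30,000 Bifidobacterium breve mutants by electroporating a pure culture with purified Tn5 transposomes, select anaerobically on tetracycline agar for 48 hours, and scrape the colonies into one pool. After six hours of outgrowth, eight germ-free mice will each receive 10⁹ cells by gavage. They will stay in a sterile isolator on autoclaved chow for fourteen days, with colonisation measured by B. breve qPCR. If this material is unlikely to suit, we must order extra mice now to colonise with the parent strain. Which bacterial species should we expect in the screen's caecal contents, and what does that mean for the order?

The expected species is B. breve, unless making and passaging a mutant pool admits something that a parent-strain inoculum would not.

The strongest candidate would be a donor organism, since libraries made by conjugation can carry surviving Escherichia coli that expand in a germ-free gut. Here, however, purified transposomes are electroporated into a pure culture. There is no donor, and any trace of protein or DNA from transposase production cannot replicate.

Scraping plates and growing the pool for six hours could amplify a stray contaminant, and tetracycline would not exclude a resistant one. That would require a lapse in asepsis, though, as no stated step supplies a second organism. Likewise, the mice are germ-free, the isolator is sterile and the chow is autoclaved. Dead bacterial material in chow could contribute trace peptides, but would do so equally in parent-strain mice.

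The B. breve qPCR could look satisfactory with another species present, so it establishes colonisation without establishing purity. That limitation gives no reason to expect contamination, and extra mice would share it.

Finally, the mutants might differ from the parent in ways that matter to the software. Yet 30,000 mutants remain one species, however selection changes their proportions over fourteen days. They encode essentially the parent proteome plus the resistance marker. Mouse and dietary proteins would be present with either inoculum.

The caecal contents should therefore contain B. breve alone, with high confidence, barring an ordinary gnotobiotic accident. The spare material should suit the facility, and no extra mice need ordering.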